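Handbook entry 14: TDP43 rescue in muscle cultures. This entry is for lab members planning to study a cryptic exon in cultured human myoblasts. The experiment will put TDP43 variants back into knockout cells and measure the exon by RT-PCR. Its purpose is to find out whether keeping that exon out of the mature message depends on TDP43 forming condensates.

1. Replace only the disordered region's phenylalanines with serine. In HEK-293T cells, this blocks visible condensation and largely preserves splicing, making it the starting choice for muscle.
2. Keep the tryptophans, tyrosine and conserved helix. Removing all flanking aromatics cripples CFTR exon 9 reporter skipping in HEK-293T cells, at least partly because two tryptophans support splicing apart from making droplets. Such a failure cannot be assigned to condensation.
3. Image GFP constructs lacking the RNA recognition motifs 24 hours after transfection. Score droplets against nuclear fluorescence so that low expression is not mistaken for solubility.
4. Prepare unrescued knockout myoblasts and lines carrying full-length wild type or mutant at matched expression. This comparison is needed because your cell type and exon go beyond the established cases.
5. Measure the endogenous transcript alongside any reporter, since the two can disagree.
6. Expect both proteins to rescue, as a working assumption. If only wild type does, seek another noncondensing mutant before blaming condensation. If both do, record that this exon's repression does not require bulk condensation.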